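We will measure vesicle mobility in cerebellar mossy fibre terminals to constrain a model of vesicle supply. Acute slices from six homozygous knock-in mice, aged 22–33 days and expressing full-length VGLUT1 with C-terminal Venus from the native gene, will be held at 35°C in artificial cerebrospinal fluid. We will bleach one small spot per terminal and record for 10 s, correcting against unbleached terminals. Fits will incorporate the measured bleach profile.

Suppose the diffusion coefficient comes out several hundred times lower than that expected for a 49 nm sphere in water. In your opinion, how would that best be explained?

Let's follow one vesicle. In water at 35°C, Stokes–Einstein gives it roughly 13 µm²/s, so we are explaining something like 0.02–0.04 µm²/s.

First it goes through slicing, recovery and transfer. If its terminal ran out of ATP or swelled, its surroundings would change. But in a recovered, oxygenated slice near body temperature, it should sit in a working, mostly resting terminal, and injury would have to be severe and widespread to explain such slowing. It also carries Venus, but a few nanometres of tag at native expression adds only modest drag.

Then we bleach. Could it be fused into the plasma membrane, so that we measure the wrong thing? At rest, most VGLUT1 is on vesicles, and few fuse within 10 s. It needs roughly a second to leave a spot of 0.3 µm radius, so our recording captures its movement, while the corrections handle imaging bleach and spot shape.

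What does it meet during that second? Cytoplasm that is only a few times more viscous than water for a small solute is a dense mesh of proteins and filaments for a 49 nm object. It also collides with vesicles and mitochondria, must push fluid through the narrow gaps between them, and occasionally gets tethered.

We would best explain the result as real, hindered diffusion. Roughly, cytoplasmic resistance of tens to a hundredfold multiplies with severalfold slowing from collisions and hydrodynamic interactions. Transient binding may contribute, although FRAP alone cannot apportion these effects. We should use the value as an effective long-time diffusion coefficient, fitting any immobile fraction separately and avoiding counting crowding twice in the model.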